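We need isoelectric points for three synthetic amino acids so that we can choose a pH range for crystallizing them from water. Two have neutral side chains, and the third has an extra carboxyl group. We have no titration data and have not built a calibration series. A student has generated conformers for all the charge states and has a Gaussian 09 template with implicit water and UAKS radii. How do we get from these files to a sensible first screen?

Continuum calculations on amino acids leave some electron density outside the solute cavity, most of all for anions and zwitterions, and the treatment of that charge affects every predicted pKa. With UAKS cavities, the usual IEF-PCM can run about two units high. An isoelectric point averages two pKa values, so a shared bias passes straight into your crystallization pH. Use D-PCM with explicit escaped-charge compensation, which should reduce typical pKa errors by roughly half a unit to one unit.

1. Optimize the lowest conformer of each protonation state at IEF-PCM/6-31+G*, and obtain thermal corrections at that level.

2. Calculate single points with `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`. Supply `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4` as additional PCM input. The last keyword is essential, because uncompensated D-PCM loses the advantage. Leave the cavity and basis alone. Changing the cavity can move results by many units, and larger bases tend to push them upward.

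3. Confirm that each output reports the compensation, plus cavitation, dispersion and repulsion. Add the thermal corrections to the solution energies that include those terms.

4. Put water, hydronium and hydroxide through the same procedure. Borrowing experimental solvation energies may spoil the cancellation of errors.

5. Test 2 H2O → H3O⁺ + OH⁻ using pKw = ΔG/1.364 − 3.48. A correct setup should give about 15–16, somewhat above the true 14. Throughout, use kcal/mol, 298 K and 1 M standard states.

6. For each proton transfer to water, calculate pKa = ΔG/1.364 − 1.74.

7. Average the two pKa values on either side of the net-neutral form. For your acidic compound, these are the two lowest.

Screen about two pH units either side of each estimate, and more widely for the acidic compound, since side-chain errors can approach three units. The recipe was tuned on amino acids without independent testing, so also calculate alanine and glutamic acid and inspect their signed errors by group.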